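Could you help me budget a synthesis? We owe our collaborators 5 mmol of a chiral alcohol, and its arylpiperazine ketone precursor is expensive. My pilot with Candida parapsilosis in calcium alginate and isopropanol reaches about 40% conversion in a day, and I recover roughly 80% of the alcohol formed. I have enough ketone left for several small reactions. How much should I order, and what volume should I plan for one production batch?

A conversion figure like yours arises from the cells and their gel together, including the ion that crosslinks it. Budgeting directly from 40% commits you to calcium, when fresh zinc beads can carry slow amine-bearing ketones substantially further. Zinc's drawback is faster decline on reuse, which will not affect a single batch. Settle the ion before ordering.

First, dissolve 0.8 g sodium alginate in 40 mL water at 50 °C. Once it is cool, stir in 4 g lyophilized cells in 20 mL water for an hour.

Next, form 1.5–2 mm beads in chilled 2% w/v zinc chloride, reserving half the slurry for calcium chloride at the same strength. Give both 12 hours, without shortening the zinc cure for fear of toxicity. The yeast's reductase can regenerate its own NADH from isopropanol, so viability may be unimportant. Wash three times in 50 mM Tris at pH 7.5.

Then shake each type at 30 °C, using 0.3 g beads per mL of 25 mM Tris at pH 7.0, 4% v/v isopropanol and 10 mM of your real precursor. A cheap, fast ketone would probably make them look equivalent. Include free cells with the same biomass and ketone concentration. Sample at 2, 4, 8 and 24 hours, and measure enantiomeric excess.

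Finally, take the best conversion with acceptable optical purity and calculate:

Ketone required = alcohol required ÷ (fractional conversion × fractional recovery).

Your present figures require 5 ÷ (0.40 × 0.80), or about 15.6 mmol, in 1.56 L. If zinc reached 60%, purely as an illustration, you would need 10.4 mmol in 1.04 L.

Do not budget on that gain until you measure it. The evidence is sparse and may not carry across strains, so confirm your result at an intermediate volume and allow a margin.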